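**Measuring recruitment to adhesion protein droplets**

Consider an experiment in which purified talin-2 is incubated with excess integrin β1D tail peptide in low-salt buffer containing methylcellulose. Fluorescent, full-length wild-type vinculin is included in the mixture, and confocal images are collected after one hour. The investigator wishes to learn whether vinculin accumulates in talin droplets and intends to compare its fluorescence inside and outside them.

The planned comparison is appropriate. Vinculin needs engineering when it alone must condense closed talin-2. In that case both head–tail contacts must be disrupted, with N773A/E775A plus K944Q/R945Q/K1061Q, because neither the double mutant nor the D1 fragment suffices.

Here, however, excess β1D peptide opens and condenses talin-2, and such droplets recruit unmodified vinculin. Keep the wild-type protein. Outline the droplets, subtract background, and divide the mean vinculin intensity inside by that in the surrounding solution. Compare samples of equal age. A ratio reliably above one indicates accumulation.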